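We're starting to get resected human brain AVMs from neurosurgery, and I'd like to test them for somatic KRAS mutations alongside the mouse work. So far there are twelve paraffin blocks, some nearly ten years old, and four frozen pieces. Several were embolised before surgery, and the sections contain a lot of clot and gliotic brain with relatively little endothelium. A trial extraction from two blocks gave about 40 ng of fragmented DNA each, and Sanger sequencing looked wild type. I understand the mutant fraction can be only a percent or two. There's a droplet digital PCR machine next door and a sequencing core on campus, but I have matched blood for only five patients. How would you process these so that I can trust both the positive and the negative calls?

I'd use ddPCR on lesion-enriched tissue and keep sequencing for the negatives. Your Sanger result tells you little, since it needs roughly 15 to 20% mutant alleles. Missing blood isn't a problem for known hotspots at these low fractions.

1. Start with the frozen pieces, confirming nidus on a cryosection. For blocks, mark vessel-rich areas on H&E and CD31, then macrodissect five to ten 10 µm sections, avoiding clot, brain and embolic material. Change blades between cases, and work away from your KRAS plasmids and virus.
2. Use an FFPE kit with overnight proteinase K and uracil-DNA glycosylase treatment. Fixation causes C to T and G to A artefacts, which can mimic G12D.
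3. Run validated G12D and G12V assays with amplicons under about 100 bases, at 10 to 30 ng per well in duplicate. Your 40 ng is about 12,000 copies in theory, but only a fraction will amplify, so judge input by wild-type counts.
4. Include water, wild-type DNA and 1% and 0.2% mutant standards. Set the background using ten or more normal FFPE samples of similar age, ideally brain.
5. Fix the calling rules beforehand. For a positive, I'd require at least five mutant droplets, clearly above background, and confirmation in a separate extraction. For a negative, I'd want at least 3,000 amplifiable copies, where a 0.5% mutation should give about 15 droplets. Report it as not detected at that sensitivity, and call poorer samples inconclusive.
6. Send negatives and a couple of positives for a small panel with unique molecular identifiers, covering KRAS, BRAF and MAP2K1 and aiming for at least 2,000 unique molecules per site. Use the bloods here to help assess unfamiliar variants.

If a block stays inconclusive, try another from that patient, preferably less embolised, or laser-capture the vessel walls. Expect roughly half to three quarters to be positive. For future cases, ask for snap-frozen nidus and blood at surgery.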